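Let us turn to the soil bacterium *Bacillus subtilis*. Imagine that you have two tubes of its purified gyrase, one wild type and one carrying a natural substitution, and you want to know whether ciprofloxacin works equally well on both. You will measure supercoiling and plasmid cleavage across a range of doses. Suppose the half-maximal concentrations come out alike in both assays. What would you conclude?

You should conclude nothing yet. Half-maximal inhibition describes catalysis, and half-maximal cleavage is half of each enzyme's own ceiling, however low. In *E. coli* gyrase, a resistant variant keeps its gepotidacin midpoints while that ceiling drops roughly eightfold. Whether other species behave this way isn't established, so we measure it.

Use equal enzyme concentrations and raise the drug until cleavage levels off. Calculate linear plasmid as a percentage of input, then subtract each enzyme's no-drug percentage. If the variant's ceiling has collapsed, that points to resistance. It earns the name "sensitive" only when ceiling and potency both largely survive.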